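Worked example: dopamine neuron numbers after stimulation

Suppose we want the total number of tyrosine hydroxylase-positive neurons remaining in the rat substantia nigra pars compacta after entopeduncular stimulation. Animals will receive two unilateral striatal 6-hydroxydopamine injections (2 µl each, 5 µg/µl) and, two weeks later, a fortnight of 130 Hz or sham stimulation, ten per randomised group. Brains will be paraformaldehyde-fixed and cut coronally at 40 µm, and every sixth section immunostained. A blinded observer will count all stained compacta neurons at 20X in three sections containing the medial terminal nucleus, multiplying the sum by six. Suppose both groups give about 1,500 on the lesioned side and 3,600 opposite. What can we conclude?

We can conclude that both groups have about 58% fewer stained neurons on the lesioned side at the level of the medial terminal nucleus, with no evident benefit of stimulation there. We cannot report 1,500 and 3,600 as totals for the compacta.

Multiplying by six is valid only when the one-in-six series spans the whole structure. Three sections, each representing 240 µm, account for 720 µm of a nucleus roughly 2–2.5 mm long. The remainder has never been sampled. Accordingly, 3,600 falls well short of the roughly 10,000 neurons expected on an intact side.

Does taking a ratio rescue the estimate? The calculation, 1 − 1,500/3,600, cancels the multiplier, and matching the landmark makes it a fair local comparison between blinded, randomised groups. However, it represents the whole nucleus only if loss is similar along its length. Striatal injections preferentially damage neurons projecting to the injected territory, so the overall percentage could be somewhat higher or lower, and protection at other levels would be missed. Even perfectly uniform loss would leave the absolute totals far too low.

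To obtain the number we wanted, return to the stained series and sample all of the roughly nine or ten sections through the compacta, from a random start. Use the optical fractionator, which also avoids overcounting cells split between sections. Until then, report the data as tyrosine hydroxylase-positive counts at one anatomical level.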